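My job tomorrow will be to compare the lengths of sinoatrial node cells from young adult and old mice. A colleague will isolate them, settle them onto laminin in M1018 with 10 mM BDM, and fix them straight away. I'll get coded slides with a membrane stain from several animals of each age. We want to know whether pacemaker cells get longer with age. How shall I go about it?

Rejecting these lengths at the sight of BDM would be a mistake. The shortening and rounding seen with that drug, though not in every lab, develop during culture, by about 40 hours. These cells will be fixed right after plating, so that concern doesn't apply, and the protocol can stand.

I'll image random fields, trace each intact cell's midline from tip to tip, and average the lengths for each mouse. Then I'll decode the slides and compare the two ages, treating each animal as one observation.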